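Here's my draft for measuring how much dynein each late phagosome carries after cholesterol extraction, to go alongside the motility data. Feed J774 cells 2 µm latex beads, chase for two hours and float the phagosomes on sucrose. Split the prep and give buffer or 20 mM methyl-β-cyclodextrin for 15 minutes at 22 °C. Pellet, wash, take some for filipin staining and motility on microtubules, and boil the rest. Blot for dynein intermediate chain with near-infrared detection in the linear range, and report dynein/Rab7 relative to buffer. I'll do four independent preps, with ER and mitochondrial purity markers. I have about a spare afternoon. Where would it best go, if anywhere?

Suppose dynein/Rab7 comes out unchanged while motility falls. The tempting reading is that the motors remain on the phagosome and cholesterol affects only their arrangement or activity. But the same ratio would appear if cyclodextrin removed dynein and Rab7 together. Rab7 is held in the membrane by lipid anchors and helps recruit dynein through RILP, so the two could well leave in step. Treatment with 20 mM cyclodextrin is a substantial disturbance to that membrane, and your wash would discard anything released. Each phagosome could lose half its dynein without the ratio moving.

A changed ratio would be ambiguous too. A rise could mean that Rab7 was lost more readily than dynein, and a fall could understate the real loss. Rab7 may prove stable, but nothing in the draft establishes that. Filipin confirms cholesterol removal, linear detection makes the band intensities trustworthy, and four preps would faithfully reproduce any bias in the denominator.

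Other explanations are better covered. Splitting one prep matches the arms for maturation and starting composition, and the buffer arm accounts for dynein that dissociates during incubation and washing. Flotation and the purity markers address dynein arriving on contaminating ER or mitochondria. Unequal recovery after pelleting does need correcting, but total protein or another membrane marker could also change with extraction. The beads cannot be extracted, and at 2 µm they are easy to count, giving you a direct measure of phagosome number.

Spend the afternoon setting up bead counts on the final washed suspensions. Take an aliquot from each just before boiling, count it in a haemocytometer, and load equal bead numbers. Report dynein per bead relative to buffer, with Rab7 per bead alongside it from the same blot. If Rab7 per bead holds steady, your original ratio is valid and can stay as a supporting measure. If it shifts, drop the ratio and report the Rab7 change as a result of its own. In either case, interpret the motility against dynein per bead.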